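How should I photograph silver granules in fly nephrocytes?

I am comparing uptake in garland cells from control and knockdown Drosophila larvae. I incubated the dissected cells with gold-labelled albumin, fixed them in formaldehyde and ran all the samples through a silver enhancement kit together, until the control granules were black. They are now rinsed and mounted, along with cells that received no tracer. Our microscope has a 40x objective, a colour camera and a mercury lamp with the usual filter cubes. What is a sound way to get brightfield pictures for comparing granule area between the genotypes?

Best answer: Ordinary brightfield photography will do, and you can leave the mercury lamp off.

Silver in nephrocytes needs an extra step when it comes from feeding larvae silver nitrate. Those inclusions can be only yellowish after fixation, so they are easily missed. About 10 seconds of mercury light through the DAPI cube turns them permanently brown, probably by reducing silver compounds to metal, and every sample must then get the same dose before photography.

Your granules came from an enhancement kit, which has already deposited metallic silver on the gold. They are black, and both genotypes were processed together, so there is no pale deposit for UV to develop. Go ahead as follows.

1. Code the slides so that you do not know the genotype while imaging.
2. Set up Köhler illumination with the 40x objective, and set the white balance on an empty area.
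3. Choose the lamp brightness, exposure and gain on a normal control, keeping the background just below saturation. Lock these settings and leave the condenser aperture alone.
4. Select cells by their outlines, including any that look empty, so that you do not favour those with heavy uptake.
5. Take several focal planes through each cluster at a fixed spacing and merge them by focus stacking, because the granules lie at different depths.
6. Photograph the cells without tracer in the same way. Enhancement can produce some background deposit, and these cells show how much.
7. Apply one threshold to all images, divide granule area by cell area, and average within each larva before comparing genotypes.

Report the result as the fraction of cell area covered by granules. Their size also depends on enhancement time, so keep your comparisons within the batch, and do not read the area as an absolute amount of albumin.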